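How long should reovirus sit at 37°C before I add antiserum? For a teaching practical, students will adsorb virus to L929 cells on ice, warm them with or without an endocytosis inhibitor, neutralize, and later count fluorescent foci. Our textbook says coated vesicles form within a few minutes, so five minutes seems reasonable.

Choose the time from an inhibitor-free pilot with the class's virus, cells and antiserum conditions. Neutralize after 0, 5, 10, 20, 40, 80 and 160 minutes, checking that zero leaves almost nothing. Divide by no-antiserum counts and interpolate to 0.5, adding earlier or later samples until warmed points bracket it. Vesicle formation does not predict this value. Metapneumovirus can pass half-escape within ten minutes, whereas astrovirus 1 can need one to two hours depending on the antibody, longer than its genome release takes. Neither tells you where reovirus will fall.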